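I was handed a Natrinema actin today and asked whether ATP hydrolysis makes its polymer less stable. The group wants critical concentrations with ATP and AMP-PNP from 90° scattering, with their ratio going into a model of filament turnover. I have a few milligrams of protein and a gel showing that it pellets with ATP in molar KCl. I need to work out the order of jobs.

My ratio needs two real breakpoints. If I just add nucleotide, I could get flat lines, because a haloarchaeal actin can be pelletable without scattering measurably. I might then mistake an invisible ATP polymer for a very high threshold. Finding out whether I need a crowder matters most.

First, I'll check for tryptophan and quantify by BCA if there is none.

Second, I need PEG-free benchmarks. I'll incubate dilutions with 2.5 mM of each magnesium nucleotide for three hours at 37 °C, then spin for 30 minutes at about 436,000 × g. I'll extrapolate pelleted versus total protein to zero pellet, since inactive protein could distort the supernatant.

Third, I'll exchange the remaining stock into 10 mM HEPES at pH 7 with 2.9 M KCl, 5 mM MgCl₂, 0.2 mM EGTA and 0.5 mM TCEP, without nucleotide.

Fourth comes the deciding test. My strongest sample gets 3 mM MgATP with or without 17.6% PEG 8000, beside ADP and no-protein tubes. That recipe is known from only one actin, so I'll adjust it until ATP is bright and ADP is quiet, watching for crystals and tracking final salt. If PEG proves unnecessary, I'll drop it.

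Fifth, both nucleotide series get identical PEG and three hours at 37 °C, with several tubes below each benchmark. The AMP-PNP series should extend lower, as its threshold may be severalfold smaller. I'll read at 315 nm and repeat some readings later.

Finally, I'll subtract PEG blanks, fit intensity against total protein C as b + m·max(0, C − Cc), and divide the ATP Cc by the AMP-PNP Cc. The pelleting ratio goes beside it, with both labeled apparent.

I must tell the modelers that this supplies no native turnover rates. PEG bundles can persist even when the filaments are dynamic in cells, where salt may also be higher.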